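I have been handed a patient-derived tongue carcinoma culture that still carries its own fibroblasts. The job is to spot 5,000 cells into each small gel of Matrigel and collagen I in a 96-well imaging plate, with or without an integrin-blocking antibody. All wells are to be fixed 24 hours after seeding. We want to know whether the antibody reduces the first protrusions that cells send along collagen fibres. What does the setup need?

The combination makes me pause. Head and neck tumour cells and their fibroblasts, packed into one spot in a small gel with added collagen, contract that gel and break it down, typically after about five days. For a week of invasive growth I would use pure 4 mg/mL Matrigel and feed with complete endothelial growth medium mixed 1:1 with medium conditioned by cancer-associated fibroblasts.

But my wells are fixed at 24 hours, days before that collapse. The question is also about movement along collagen fibres, which pure Matrigel would not supply. Taking the collagen out would remove the very thing I have been asked to study, so the ordinary mixed gel is right.

Here is my order of work.

1. I will thaw the Matrigel on ice, neutralise the collagen according to the supplier's instructions and combine them cold at our usual ratio. One batch will serve all wells so that every group meets the same matrix.
2. I will dispense equal volumes, avoiding bubbles, and place 5,000 cells at the centre of each gel before it sets.
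3. Once the gels have set at 37 °C, I will add our normal assay medium with either the blocking antibody or a matched isotype control, spreading replicate wells of each across the plate.
4. I will image every spot straight away to record its starting outline.
5. At 24 hours I will fix all wells, stain for actin and cytokeratin to distinguish tumour protrusions from fibroblasts, and image the collagen by confocal reflection.
6. With the well labels hidden, I will count and measure protrusions running along fibres, then compare the groups using one summary value per well.

Nothing here needs the gel to last a week. I am keeping the collagen and booking the microscope.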